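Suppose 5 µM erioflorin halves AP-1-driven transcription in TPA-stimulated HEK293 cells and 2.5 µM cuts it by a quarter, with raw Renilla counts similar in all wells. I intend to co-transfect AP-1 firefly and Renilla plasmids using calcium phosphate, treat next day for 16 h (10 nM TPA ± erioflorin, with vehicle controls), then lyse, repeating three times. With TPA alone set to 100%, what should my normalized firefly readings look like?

I start with what a dual-luciferase assay was built around: readily transfected mammalian cell lines that stay alive, keep making protein and express the control reporter regardless of treatment. HEK293 cells fit well. They take up calcium phosphate precipitates efficiently, and they have the protein kinase C signalling that lets 10 nM TPA activate AP-1. Sixteen hours is ample for firefly luciferase to reflect the new transcription rate.

My first question is whether erioflorin and TPA together could poison the cells. Erioflorin is a sesquiterpene lactone that can react with thiols, so toxicity at some dose is plausible. But to fake a halving, it would have to remove roughly half the cells or their capacity to make protein, and over 16 h that should pull Renilla down noticeably too. Raw Renilla is similar in all wells, and simple cell loss would cancel in the ratio anyway. That steady signal also tells me that TPA is not appreciably distorting the denominator by stimulating the Renilla promoter.

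I also wonder whether the compound could inhibit firefly luciferase directly, since the method assumes that light tracks the amount of enzyme. It would need to act strongly at low micromolar doses and either bind lastingly or survive medium removal and dilution into lysis and assay buffers. Nothing here points to that, and the stated effect is on transcription itself, so I would not adjust the prediction.

I therefore expect firefly/Renilla readings of 100% for TPA plus vehicle, about 75% with 2.5 µM erioflorin and about 50% with 5 µM, scaling each repeat to its own TPA control. Raw firefly counts should show nearly the same pattern. Vehicle without TPA should sit well below 100%, at a level set by the reporter's fold induction.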